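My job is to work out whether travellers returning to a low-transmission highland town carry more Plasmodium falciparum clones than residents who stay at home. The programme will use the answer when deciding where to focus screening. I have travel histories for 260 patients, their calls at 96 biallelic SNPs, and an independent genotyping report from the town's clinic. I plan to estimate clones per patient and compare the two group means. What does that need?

The comparison rests on the individual estimates, and a few huge errors could move a group mean a long way. My instinct would be to run THE REAL McCOIL's categorical method with lots of headroom. But in simulations of low-transmission falciparum, maxCOI 20 with the default starting multiplicity of infection (MOI) of 15 gives some single-clone samples values in the teens, despite no heterozygous calls. Most estimates are fine, so a quick glance could reassure me. If such errors landed among the travellers, I could mistake them for imported complexity.

1. I'll begin with a cap that is realistic for this town. This is the main choice, since matching the true maximum gives better accuracy in simulations. I don't know our maximum, so I'll try the highest MOI in the clinic's report. That source has no established benefit, and I need to remember that too low a cap truncates complex infections.

2. I'll put the starting MOI within that cap, changing the default as needed.

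3. I'll use the same cap for travellers and residents. Estimates respond to it, so separate caps could manufacture the difference I'm looking for.

4. I'll count heterozygous calls for every patient and plot estimated MOI against that count, using the very run I intend to report.

5. I'll inspect the patients whose count is zero. They should be at about 1. A lower cap may merely clip an error, so a patient sitting at the cap with no heterozygous calls gets flagged too.

6. I'll see which group the flagged patients belong to before interpreting the difference in means.

The programme will get the comparison together with the cap, the starting MOI and the flagged samples in each group. I will treat those samples as likely artifacts and won't cite them as grounds for screening travellers.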